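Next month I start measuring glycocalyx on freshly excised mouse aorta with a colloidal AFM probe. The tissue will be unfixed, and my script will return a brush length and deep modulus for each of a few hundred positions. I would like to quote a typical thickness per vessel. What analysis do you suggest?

Plot the two outputs against each other on log axes first. Aorta can have depleted patches that fit short and stiff, and averaging them in understates the remaining coat's length.

If you find one long, soft cluster, pool it. If you find two, digest paired tissue with hyaluronidase (5 U/ml, 2 h) and see whether curves join the short, stiff cluster while the centers barely move. If not, stain for glycocalyx before labeling them. If so, try classifying the curves, quote coverage separately, and take thickness from covered sites only.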